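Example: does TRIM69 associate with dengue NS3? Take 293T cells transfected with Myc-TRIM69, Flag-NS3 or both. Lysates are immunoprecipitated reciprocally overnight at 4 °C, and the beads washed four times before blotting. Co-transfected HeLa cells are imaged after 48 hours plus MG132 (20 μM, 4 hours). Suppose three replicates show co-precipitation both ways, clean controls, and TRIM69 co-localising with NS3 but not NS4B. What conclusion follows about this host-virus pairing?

Let's put the two kinds of evidence side by side. In lysates, each protein brings down the other, and the single transfections show that neither is simply captured by the wrong antibody or the beads. In a second cell type, the proteins occupy the same locations before any extraction.

We should ask whether tags and plasmid expression could manufacture this. Myc and Flag are short peptides with no expected affinity for each other, so a tag-driven association is unlikely. High abundance can favour weak binding, which limits what we can say about how much complex forms during infection. To dismiss the result as indiscriminate stickiness, though, we would need it to survive washing in both directions and also produce overlap with NS3 while sparing NS4B. As a membrane protein, NS4B is an imperfect comparator, but a selective association is the simpler explanation.

Could the proteins have met only during the overnight incubation? That can happen in lysates, but our imaging independently places them together in cells. Conversely, could MG132 have crowded them into deposits of undegraded protein? Four hours of treatment can cause some accumulation, but the drug is described only for the imaging, so it would not explain the co-precipitation. We would need separate artefacts that happened to agree.

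We therefore conclude that TRIM69 associates with dengue NS3 when the two are co-expressed in human cells, making NS3 a credible partner for this host protein. Association includes being joined through another molecule, since neither co-precipitation nor light microscopy demonstrates direct contact. Extending the claim to direct binding would take purified proteins, and extending it to natural levels would take precipitation of endogenous TRIM69 from infected cells. Whether TRIM69 degrades NS3 or restricts the virus is a separate question.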